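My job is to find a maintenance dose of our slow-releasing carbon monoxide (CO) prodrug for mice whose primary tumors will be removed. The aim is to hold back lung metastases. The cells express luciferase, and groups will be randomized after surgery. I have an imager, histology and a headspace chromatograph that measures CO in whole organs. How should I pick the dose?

Uneven surgery could favor one group, but randomizing afterward takes care of that bias. The tempting shortcut, asking which dose raises lung CO, has a different weakness: it returns one number for several contributions. Those that stay put or move oppositely mute the one of interest. In bacterial calorimetry, a single growth rate can miss a metal's toxicity because changes in maximal rate and nutrient affinity cancel.

I have no reason to expect cancellation, but I do have a steady contributor in the lung's native CO. It probably masks the prodrug's small, passing addition, so the shortcut could steer me to a needlessly high dose.

Since doses can work without a detectable rise in tissue CO, I'll select on metastasis itself. After checking tolerability, I'll start around 5 mg/kg three times weekly, with doses on either side, each against its matched CO-depleted product in about six mice. I'll image weekly for four weeks, take the lowest tolerated dose that clearly and usefully flattens the growth of log signal, and confirm it by histology.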